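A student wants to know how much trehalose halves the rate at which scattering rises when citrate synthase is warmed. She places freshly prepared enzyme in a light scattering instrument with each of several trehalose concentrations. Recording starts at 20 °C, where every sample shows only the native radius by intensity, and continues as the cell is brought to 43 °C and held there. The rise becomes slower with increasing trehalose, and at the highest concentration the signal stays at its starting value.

Question 1. When can a level scattering trace conceal heavy aggregation, and does that apply here?

Answer. It can when the damage precedes the recording, as with a sample that is frozen, thawed and then put in the instrument. Large aggregates already dominate the signal, and an additive that halts their growth flattens the trace without rescuing anything. Recovery must then be measured by centrifugation. Here the recording begins with native enzyme and covers the whole stress. Large aggregates could not have formed without lifting the signal from its baseline, so she can read the traces in the usual way.

Question 2. How should she obtain the concentration she wants?

Answer. She should subtract the matching buffer and trehalose blank from each trace. Next she should measure the initial slope of the rise, v, once the cell has reached temperature, using the same rule for every sample. She then divides each slope by the slope without trehalose, v₀, and fits v/v₀ = 1/[1 + (L/L₅₀)^h]. Here L is the trehalose concentration, h describes the steepness, and L₅₀ is the concentration that halves the rate. She should confirm that her concentrations lie on both sides of L₅₀, inspect the residuals and estimate the uncertainty from replicates. The fitted L₅₀ answers her question, and no sedimentation series is needed to support it.

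Question 3. What can she report?

Answer. She can report L₅₀ and h along with the enzyme concentration, buffer and heating program. She can also say that the highest dose prevented detectable aggregation during the run, because the signal never left the native baseline. Those conclusions apply to this enzyme under this heat treatment. A dose for freezing would have to be determined separately, and any claim about retained catalysis would require an activity assay.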